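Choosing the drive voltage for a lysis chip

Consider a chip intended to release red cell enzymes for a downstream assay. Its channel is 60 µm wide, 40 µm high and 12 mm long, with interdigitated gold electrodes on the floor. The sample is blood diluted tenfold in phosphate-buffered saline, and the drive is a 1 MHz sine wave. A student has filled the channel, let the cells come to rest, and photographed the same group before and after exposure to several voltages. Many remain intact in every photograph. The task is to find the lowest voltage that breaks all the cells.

Run the pump throughout the measurement, and judge lysis by comparing the cells leaving the channel with those entering it. In saline near 1 MHz, negative dielectrophoresis pushes cells away from the strong field at the electrode edges. Resting cells collect over the electrode centres, where the field is weak, and survive voltages that would destroy them if flow carried them across successive edges. The student's photographs may therefore suggest too high a threshold, or none. Longer exposure risks lysis by heat.

The threshold rises with speed, so measure it as a curve.

1. Calculate mean speed as u = Q/(width × height), where Q is flow rate, and transit time as length/u. Begin at 1–2 mm/s. Here, 13 µL/hr gives about 1.5 mm/s and 8 seconds.
2. Pump for at least 10 seconds, until flow is steady, and verify that intact cells leave the unpowered chip.
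3. Apply the highest voltage, for example 20 Vpp, and film both ends, ideally where the channel widens and cells slow down.
4. Wait several transit times, since cells near walls lag behind.
5. Record complete lysis if moving cells still enter but none leave. Disregard cells already stuck to walls, and make sure none are building up over the electrodes.
6. Switch off, confirm that cells return, and let the chip cool.
7. Descend in steps of about 1 V until survivors appear. The last successful setting is the threshold.
8. Repeat at other speeds, and report each threshold with its speed and channel geometry.

Track outlet temperature, keep runs brief, and discard any approaching 50 °C, because red cells deform there and rupture near 55 °C. Visual scoring can miss survivors, so count cells in the effluent as well. This matters especially in taller channels, since the field weakens above the floor.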